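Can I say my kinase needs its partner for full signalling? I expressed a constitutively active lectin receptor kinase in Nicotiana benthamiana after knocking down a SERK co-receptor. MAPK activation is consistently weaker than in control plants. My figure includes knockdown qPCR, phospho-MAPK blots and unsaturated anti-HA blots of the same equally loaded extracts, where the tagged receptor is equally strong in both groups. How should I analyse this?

Best answer: Signalling output depends partly on how much receptor is present. Co-receptor knockdown sometimes lowers that amount, even for receptors whose kinase-dead forms accumulate better. In those cases you need dominant-negative variants and phosphorylation per unit of receptor to interpret the loss of signal.

Your anti-HA blots show unchanged abundance, so that problem is absent. Normalise phospho-MAPK to loading, compare the groups across independent experiments, and report the difference with a confidence interval. Assuming your knockdown is specific, you can conclude that full signalling requires this co-receptor.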